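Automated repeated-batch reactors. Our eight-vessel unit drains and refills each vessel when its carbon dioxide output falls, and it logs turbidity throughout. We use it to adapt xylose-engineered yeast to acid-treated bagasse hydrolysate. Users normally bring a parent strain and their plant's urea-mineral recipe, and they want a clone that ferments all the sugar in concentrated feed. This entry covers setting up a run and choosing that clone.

1. Run one cycle on the plant recipe and assay xylose when gas output falls. The controller cannot distinguish stalled cells from exhausted sugar. If xylose is gone, enrichment may be unnecessary.
2. Otherwise, feed five or six vessels 10 g/L yeast extract, keeping the rest on the plant recipe. Xylose is used after hexoses and acetate, so cycles that end early can breed hardy yeast that never get to it.
3. Set the drain so that refilled vessels start at OD600 0.1 or lower, diluting twice if necessary. A large carryover rides out inhibitors without having to adapt.
4. Begin at 10-20% hydrolysate with 20 g/L added xylose, and check depletion before draining. Strengthen the feed when lag and peak turbidity stop improving, to maintain selection.
5. Test clones from all vessels in concentrated feed with plant supplements. Some enriched clones retain xylose use there and others grow badly. Choose by residual xylose and biomass, since quick starters can leave sugar.
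6. Compare the two feeds before reusing these settings. The evidence is slim, and the vessel split is untested.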